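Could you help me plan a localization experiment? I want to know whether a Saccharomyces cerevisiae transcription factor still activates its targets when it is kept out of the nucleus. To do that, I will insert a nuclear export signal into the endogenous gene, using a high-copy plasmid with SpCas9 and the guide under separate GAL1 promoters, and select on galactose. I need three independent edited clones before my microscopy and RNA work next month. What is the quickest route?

Ordinarily you would take the biggest transformants, but that risks leaving you with no edited clones. On centromeric plasmids like yours, the two GAL1 promoters recombine, dropping Cas9 and keeping the marker, and large colonies rarely have the insertion. My bet is that your high-copy version does the same, and small colonies are a cheap first try.

Before scaling up, genotype 8 to 12 of each size from an uncrowded plate, testing several of each for Cas9 by PCR. Start with the small ones, and take only sequence-confirmed clones to the microscope.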